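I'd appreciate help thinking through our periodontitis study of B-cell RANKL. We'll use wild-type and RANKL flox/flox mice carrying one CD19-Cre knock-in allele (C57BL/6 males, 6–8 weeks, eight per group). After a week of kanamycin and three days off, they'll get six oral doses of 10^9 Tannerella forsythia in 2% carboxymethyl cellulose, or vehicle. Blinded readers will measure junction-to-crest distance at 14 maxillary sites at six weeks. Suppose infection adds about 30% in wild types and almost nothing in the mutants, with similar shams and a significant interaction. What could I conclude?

Your mutants differ from wild types in having one disrupted CD19 allele and loxP sites, as well as the deletion. One working allele leaves roughly half the normal surface CD19, which supports largely normal B-cell development and responses. To explain your result, that modest signalling change would have to abolish nearly all induced bone loss, which is unlikely. The loxP sites are designed to preserve expression, and a major general RANKL deficit would tend to disturb tooth eruption or baseline bone. Your similar shams argue against that.

Incomplete deletion is another consideration. CD19-Cre typically recombines roughly 90% of mature B cells, well before your challenge. The remaining cells would preserve some bone loss, making protection harder to see.

Nor should the measurement hide a response. For a rough baseline of 150 to 200 µm, 30% adds 45 to 60 µm, against measurement error of perhaps 10 µm. Six weeks allows ample time for a B-cell response that develops over one to two weeks, and both genotypes start with plenty of bone left to lose.

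You could reasonably conclude that B-cell-derived RANKL is required for most of the T. forsythia-induced alveolar bone loss in these young males at six weeks, with the interaction's confidence interval defining "most". Cre-only controls and confirmation of comparable colonisation would strengthen this, but I would not expect them to overturn it. Other RANKL sources may still contribute, and the result does not show that B-cell RANKL is sufficient.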